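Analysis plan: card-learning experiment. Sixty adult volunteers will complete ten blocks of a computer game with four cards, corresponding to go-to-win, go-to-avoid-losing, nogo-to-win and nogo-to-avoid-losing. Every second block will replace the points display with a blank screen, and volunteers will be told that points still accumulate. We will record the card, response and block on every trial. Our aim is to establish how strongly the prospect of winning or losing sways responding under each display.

A quick report might take better accuracy in blank-screen blocks as proof that Pavlovian bias had faded. Both can rise together, because a drop in pressing concentrated on loss cards can help nogo-to-avoid more than it hurts go-to-avoid. We therefore predict greater bias without feedback, perhaps by two-fifths, although support for that size is thin.

We will score each block as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), using percent correct and never pooling the displays. Our mixed model of accuracy will fully cross action, valence, display and centered block number. Nogo, avoid and blank will take +0.5, and the other levels −0.5. The prediction corresponds to a positive action × valence × display term, which will receive a participant random slope where estimable. A trial-level logistic refit will test scale dependence.

Interpretation will follow a table of all four condition changes, overall accuracy, and go minus nogo accuracy. Since either reduced perceived control or greater caution could produce an increase, we will collect control ratings and claim no mechanism from the interaction alone.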